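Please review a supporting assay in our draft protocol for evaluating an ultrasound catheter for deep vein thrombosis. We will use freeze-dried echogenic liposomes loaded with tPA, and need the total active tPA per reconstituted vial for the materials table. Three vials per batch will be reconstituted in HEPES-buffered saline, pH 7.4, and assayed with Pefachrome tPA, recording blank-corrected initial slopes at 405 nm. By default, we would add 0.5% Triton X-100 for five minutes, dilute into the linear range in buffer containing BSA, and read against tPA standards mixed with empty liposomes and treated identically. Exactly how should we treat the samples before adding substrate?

We want total active tPA, so the substrate has to reach enzyme that is free, bound to the bilayer or enclosed within it. A charged peptide substrate crosses membranes poorly, and intact liposomes would therefore risk an underestimate. Freeze-drying and reconstitution may expose much of the enzyme, but we cannot assume they expose all of it. Ultrasound would measure only what that exposure releases, so we have good reason to use detergent.

Could Triton distort the activity? It is a mild, nonionic detergent, the exposure is brief, and our standards receive the same treatment with empty liposomes present. Any inhibition or stimulation by detergent or lipid should largely cancel. BSA limits adsorption during dilution. Gas and vesicles scatter at 405 nm, but solubilisation and dilution reduce that, and a steady background does not alter a blank-corrected slope.

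What the standards cannot correct is incomplete release, because their tPA starts outside the liposomes. Our 0.5% Triton is about 8 mM, more than thirty times its critical micelle concentration, although the ratio to lipid also matters and we have not specified that. Saturated, cholesterol-rich membranes can resist dissolving completely. However, we only need them to become permeable to a small substrate, which happens well before full solubilisation, and enzyme still attached to lipid can contribute to the signal. Assuming an ordinary formulation with a few milligrams of lipid per millilitre, a substantial sealed fraction is unlikely.

The risk of bias is low enough to keep our default. We mix each reconstituted sample with Triton X-100 to 0.5% final, leave it for five minutes, dilute into the linear range in BSA buffer and then add substrate, treating the standards with empty liposomes identically.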